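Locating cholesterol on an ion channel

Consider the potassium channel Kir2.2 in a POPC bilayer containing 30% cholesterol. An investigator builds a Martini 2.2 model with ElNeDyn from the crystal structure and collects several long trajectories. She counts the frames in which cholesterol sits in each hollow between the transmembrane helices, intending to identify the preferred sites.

An occupancy describes the hollow as it existed in the simulation. Since ElNeDyn springs join only backbone beads, an aromatic ring that ought to pack against the protein may settle among the lipids and substantially change binding. Neither a steady backbone nor reproducible counts exclude this.

Interpretation therefore begins with the side chains. Convert the atomistic structure to beads, measure how far the tip of each bulky lining residue lies from a core backbone bead, and monitor that distance, x, during simulation. A sustained outward turn warrants correction when experimental structures and atomistic dynamics both support the inward pose.

For such residues alone, add V = ½k(x − x₀)², with x₀ the reference distance. An initial stiffness is RT/σ². An atomistic standard deviation σ of 0.05 nm gives roughly 1000 kJ/mol/nm² at 310 K. Begin again from the proper orientation and maintain the potential to the end of production. Judge it by the geometry recovered, then present occupancies with and without it, using distant sites as controls.

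The supporting evidence is confined to one protein family, so inspect a channel before assuming it needs restraints.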